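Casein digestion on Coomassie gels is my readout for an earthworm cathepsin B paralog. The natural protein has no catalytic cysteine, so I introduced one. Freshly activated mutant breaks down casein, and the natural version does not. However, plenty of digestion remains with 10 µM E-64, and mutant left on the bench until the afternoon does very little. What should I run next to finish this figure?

Gels like these can arise when a repaired nucleophile sits in a cleft that still carries other evolutionary changes. The enzyme cuts protein, possibly including itself, without responding normally to inhibitors. Requiring E-64 to protect the casein completely could therefore make you discard a real rescue, and DCG-04 labeling might fail too.

Build the figure around mutant and parent prepared identically. Treat both with immobilized pepsin at pH 4 and room temperature, sampling closely during the first minutes. Stop with 10 µM pepstatin A, pellet the beads and add casein immediately in buffer containing DTT and pepstatin. Include several enzyme amounts, unprocessed zymogen, casein alone and a pepsin-only mock.

Claim rescue if digestion reproducibly grows with processing and mutant amount while the parent and mock leave casein intact. Show that the processed parent is still present, because a destroyed control proves nothing.

This behavior is thinly documented, and the reason for E-64 resistance is unproven. Repeat with an independent purification, and follow the mutant's own band over time to check for self-digestion.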